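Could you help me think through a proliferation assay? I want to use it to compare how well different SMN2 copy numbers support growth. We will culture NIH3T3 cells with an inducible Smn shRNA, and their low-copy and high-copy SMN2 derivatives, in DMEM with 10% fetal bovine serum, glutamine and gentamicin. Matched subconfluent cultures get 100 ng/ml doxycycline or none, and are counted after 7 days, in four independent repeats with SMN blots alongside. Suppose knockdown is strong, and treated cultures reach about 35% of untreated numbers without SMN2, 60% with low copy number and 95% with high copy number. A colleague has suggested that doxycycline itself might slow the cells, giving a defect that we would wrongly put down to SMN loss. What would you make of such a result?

Doxycycline switches on the shRNA by binding a tetracycline-responsive regulator, which it does at very low concentrations. It can also inhibit mitochondrial ribosomes and slow mammalian cells, but that generally becomes a concern at around a microgram per millilitre and above. Your 100 ng/ml is roughly tenfold below that range. Human SMN2, meanwhile, makes a modest amount of full-length SMN per copy, so additional copies should progressively replace the mouse protein lost on induction.

For your colleague's explanation to hold, doxycycline would have to remove about two thirds of the cell yield by a route unrelated to SMN. Your high-copy cells test this directly. They share the same background and receive the same dose for the same seven days, yet reach 95% of their untreated number. A general drug effect would have slowed them too. Even if their entire shortfall came from doxycycline, it would be about 5%, against 65% in the cells without SMN2. The derivatives would need to have acquired drug resistance that happened to track SMN2 copy number, which is far-fetched at this dose.

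I would therefore read the result as a growth defect caused by SMN loss, with partial rescue by low-copy SMN2 and nearly complete rescue by high-copy SMN2. Over the week, the treated cultures fall behind their own controls by roughly 1.5 population doublings without SMN2, 0.7 with low copy number and less than 0.1 with high copy number. The blots should show remaining SMN rising in the same order.

Report the treated-to-untreated ratio for each line, with the spread across your four repeats, alongside the SMN levels. The design supports the comparison as it stands, and I would keep the doxycycline dose unchanged.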